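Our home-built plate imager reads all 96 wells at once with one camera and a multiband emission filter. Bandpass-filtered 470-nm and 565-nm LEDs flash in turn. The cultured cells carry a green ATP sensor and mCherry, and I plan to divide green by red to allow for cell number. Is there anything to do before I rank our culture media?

Secure your denominator first. If the 565-nm LED is phosphor-converted, its extra emission near 425 nm can get past the bandpass and excite the ATP sensor. Your multiband filter then lets green light count as mCherry, distorting the ratios.

Put a 450-nm longpass in that LED's excitation path, and read wells containing only the green sensor with and without it. A decrease in the 565-nm frames larger than normal transmission loss exposes the leak. In that case, remeasure affected plates with the longpass installed before normalizing, unmixing or ranking.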